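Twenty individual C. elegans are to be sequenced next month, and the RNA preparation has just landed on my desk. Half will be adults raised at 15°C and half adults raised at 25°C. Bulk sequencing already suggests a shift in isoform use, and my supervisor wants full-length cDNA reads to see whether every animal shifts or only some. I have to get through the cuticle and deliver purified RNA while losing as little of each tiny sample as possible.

Most people would reach for warm detergent and proteinase K, perhaps adding a shearing step to be thorough. I am going to leave that digestion out completely. It offers no real gain in yield and can seriously degrade the RNA, probably because nucleases have time to act during slow lysis. Concentrations would look fine, while uneven loss of 5′ sequence could create the very differences between animals that we are seeking.

Each worm will instead go whole into a tube with a steel bead and guanidine-based RLT containing 1% beta-mercaptoethanol, and straight onto the TissueLyser. My first settings will be 2 minutes at 20–30 Hz in each rack orientation, followed by centrifugation and RNeasy cleanup. I expect about as much RNA, in essentially undamaged condition.

That expectation comes from limited evidence on pooled worms, and one animal supplies too little RNA for a trustworthy integrity score. I will tune the procedure on three pools of about 30 until the RNA Quality Number reaches 8 or more, then screen every individual library for short cDNA and 3′-heavy coverage.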